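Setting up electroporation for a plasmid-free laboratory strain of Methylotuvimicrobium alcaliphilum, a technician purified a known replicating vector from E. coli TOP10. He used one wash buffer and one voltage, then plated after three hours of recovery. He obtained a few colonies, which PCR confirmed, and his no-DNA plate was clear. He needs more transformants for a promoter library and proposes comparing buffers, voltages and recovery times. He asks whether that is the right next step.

Poor transformation in this species calls for remaking the DNA when it came from an unknown host or one lacking Dcm methylation, such as JM110 or BL21. His came from TOP10, which is Dam⁺ Dcm⁺, so the source is already suitable. His recipient also has no native plasmid to compete with the vector. He should go ahead as proposed.

He should use a single preparation throughout, keeping the DNA mass and cell density constant. He can compare wash buffers first, then voltages, then recovery times. Overnight recovery without antibiotic is a sensible candidate to test against his three hours and a longer period. Each batch of cells should still have a no-DNA control.

For every condition, he should divide the colony count by the product of the micrograms of DNA and the fraction plated. Repeating the comparison about three times will keep one unusually good batch of cells from deciding the outcome. After checking a sample of colonies by PCR, he can adopt the most consistently productive conditions for the library.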